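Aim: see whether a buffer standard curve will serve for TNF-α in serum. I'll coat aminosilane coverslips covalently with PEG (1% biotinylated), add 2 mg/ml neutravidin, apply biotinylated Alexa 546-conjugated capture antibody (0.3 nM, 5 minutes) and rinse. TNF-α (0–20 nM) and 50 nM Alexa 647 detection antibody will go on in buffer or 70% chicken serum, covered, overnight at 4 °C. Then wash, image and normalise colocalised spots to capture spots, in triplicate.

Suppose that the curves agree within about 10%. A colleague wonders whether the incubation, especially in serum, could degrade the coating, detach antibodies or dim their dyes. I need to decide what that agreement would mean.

To weigh the colleague's concern, I'd ask what could actually come apart in one cold night. The PEG is covalently attached, and although silane layers can hydrolyse, that is slow near neutral pH at 4 °C. Biotin–neutravidin dissociation generally takes days or longer in the cold, and antibodies with several biotins may have more than one anchor. Serum biotin could prevent rebinding but wouldn't pull intact bonds apart. Serum enzymes are slowed, IgG is fairly resistant to proteolysis, and covered Alexa dyes are stable. I'd expect small losses.

Would those losses distort the answer? A detached capture antibody disappears from both the numerator and denominator, as does one whose Alexa 546 has gone dark. Even losing 20% at random would mainly cost counting precision. Damage to binding sites or Alexa 647 would not cancel, but if serum caused much of it, the serum curve would fall below the buffer curve. Hiding that would require a compensating increase across the concentration series. Extra sticking to a degraded coating is a poor candidate, because it would also raise the zero-TNF-α signal. The capture spot counts and blanks already collected would reveal either problem.

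My other question is whether saturation could flatter the agreement, since 20 nM may be well onto the plateau. That would matter only if the comparison rested on the top points. Agreement along the rising portion directly tests whether serum shifts the response.

I'd take the agreement at face value: a buffer curve will serve for TNF-α in 70% chicken serum under these conditions, over the responsive range. The signals match within about 10%, with concentration errors growing near the plateau. Coating or dye damage gives no reason to change the protocol. If the eventual samples are another species' serum, I'd confirm spike recovery in that matrix.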